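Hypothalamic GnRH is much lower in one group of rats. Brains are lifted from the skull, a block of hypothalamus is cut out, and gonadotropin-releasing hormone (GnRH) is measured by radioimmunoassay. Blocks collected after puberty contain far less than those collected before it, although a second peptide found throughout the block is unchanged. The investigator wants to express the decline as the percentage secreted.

Check first for a missing median eminence. This small structure holds a large share of hypothalamic GnRH and can tear away with the pituitary stalk as the brain is lifted. If that happens more at one age, 1 − (after / before) reports the damage as secretion. A peptide spread through the block loses little, so it cannot serve as the recovery control.

To correct the problem, examine each block under magnification before homogenizing it. Keep only those with an intact median eminence, decide without reference to hormone values, and list the rejections by age. Use double immunolabeling to confirm that any proposed control is concentrated where GnRH is. Measure the possible error by comparing whole and deliberately trimmed blocks from rats of one age.

Then repeat the age comparison with intact tissue, staining separate specimens to see whether terminals are present but depleted. A claim of secretion also needs direct measurement, which for GnRH usually means portal blood or local perfusate. For blocks already homogenized without inspection, state the amounts and the possibility of unequal loss, and omit the percentage.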